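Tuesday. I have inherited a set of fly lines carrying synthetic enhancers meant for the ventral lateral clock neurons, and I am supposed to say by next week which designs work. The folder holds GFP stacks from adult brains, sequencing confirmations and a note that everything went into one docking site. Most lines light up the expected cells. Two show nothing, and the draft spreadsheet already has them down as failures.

Before I accept that, do those two lines still have the neurons? Nothing in this folder tells me. Sequencing checks the DNA, and the bright lines vouch only for their own brains. Missing or respecified neurons would look just as dark.

I'll co-stain about ten age-matched brains per line for GFP and the neuropeptide PDF, alongside a bright line. Normal PDF cells without GFP will mean no detectable adult activity. If PDF is absent too, despite good control staining, I'll change "failure" to "inconclusive," without claiming that the cells died.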